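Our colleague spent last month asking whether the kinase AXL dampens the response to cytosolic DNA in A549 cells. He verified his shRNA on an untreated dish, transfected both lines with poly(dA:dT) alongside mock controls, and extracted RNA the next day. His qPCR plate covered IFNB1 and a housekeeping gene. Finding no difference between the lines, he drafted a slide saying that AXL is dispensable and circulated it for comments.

Validating at rest and then reading only the response is customary, but it assumes that silencing survives stimulation. Poly(dA:dT) can return a silenced mRNA partway or fully to normal within 24 hours, without shifting it in controls. That observation has a small evidence base and may not apply to AXL.

He should assay AXL in all four groups of leftover RNA and compare the normalized knockdown-to-control ratio with and without DNA. If the gap closes after transfection, the slide should say "inconclusive," and his next experiment should use AXL knockout or a selective inhibitor.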